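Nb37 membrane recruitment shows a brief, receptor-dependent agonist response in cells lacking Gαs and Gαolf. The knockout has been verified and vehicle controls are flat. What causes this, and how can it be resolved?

The likeliest cause is Gq/11. Nb37 also responds to Gq/11 activation, which gives a fast, brief signal at the plasma membrane, and nominally Gs-coupled receptors such as VIPR1 and A2B activate both families. Whether Nb37 binds Gαq/11 directly is uncertain.

Pretreat with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes and keep it present throughout the read, alongside matched DMSO. If the transient disappears, include the inhibitor in your parental cell assays and take the remaining response as Gs. Check each receptor and compartment, since the Gq/11 share varies.

If the transient survives, check that none of your plasmids supplies Gαs, since some assay mixes include it. Then there are three explanations worth separating.

- Another Gα may be involved, particularly when sensor, receptor or G protein is overexpressed. Try 100 ng/mL pertussis toxin overnight to block Gi/o, alone and with YM-254890. Neither blocks G12/13 or Gz, which need knockout or knockdown. If an inhibitor removes the signal, include it in your assay after checking that the Gs response survives.
- Receptor signaling may change the readout without specific Nb37 binding. Shape changes, membrane movement or pH shifts can alter fluorescence or bystander signals, and vehicle won't reveal this. Substitute an irrelevant nanobody with the same tag and expression. If it responds too, normalize to that control or change the membrane marker or reporter.
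- Some Gαs-like protein may remain, such as an edited product that your antibody misses. This is least likely given your verification, but a flat cAMP response to isoproterenol, with forskolin as a control, makes it remote.

You can test most of this on one plate of knockout cells comparing Nb37 and the control nanobody, each with and without inhibitors, alongside parental and Gαs-rescued cells. Sample quickly enough to catch the peak, and titrate Nb37 and receptor down, since weak interactions should fade first.

If the transient persists, define the Gs-dependent component as the difference between rescued and knockout cells at matched surface receptor levels. KB1691, the Gαs-GTP sensor, also responds to Gq/11, so it needs the same inhibitor and knockout controls if you use it to confirm key findings.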